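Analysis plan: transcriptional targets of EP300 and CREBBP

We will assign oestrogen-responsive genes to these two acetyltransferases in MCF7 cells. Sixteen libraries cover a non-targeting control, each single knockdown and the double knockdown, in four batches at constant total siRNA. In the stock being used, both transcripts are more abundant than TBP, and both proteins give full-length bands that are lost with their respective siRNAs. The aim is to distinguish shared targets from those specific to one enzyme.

Allocation. Equal arms become misleading when a cell line lacks one of the enzymes, since changes in that arm are then mostly off-target effects and noise. NSD1 in HepG2, with mRNA near or below 1% of TBP, presents that risk. Here both targets are well expressed and can be depleted in the working stock, so all four arms will proceed as designed.

Sample checks. We will confirm depletion in each batch and blot H3K27ac against total H3 before library preparation.

Model. Gene counts will be fitted with a negative binomial model containing batch, EP300 knockdown, CREBBP knockdown and the interaction between the knockdowns. Each arm will be compared with the control at a false discovery rate of 5%.

Interpretation. Genes responding in the same direction to both single knockdowns will be classed as shared. A preference for one enzyme will require a significant direct contrast between the single knockdowns. Genes responding only to the double knockdown will be candidates for redundant control. Principal findings will be confirmed with independent siRNAs.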